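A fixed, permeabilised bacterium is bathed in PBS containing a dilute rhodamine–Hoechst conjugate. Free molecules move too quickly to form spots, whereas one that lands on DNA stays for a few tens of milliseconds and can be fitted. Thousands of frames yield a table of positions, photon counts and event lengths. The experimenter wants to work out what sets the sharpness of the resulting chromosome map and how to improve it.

Each position is estimated from N photons, so ideally σ ∝ 1/√N and σ₂/σ₁ = √(N₁/N₂). Binding provides the blinking, but N still depends on the solution, which makes PBS a costly default. Fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted last to pH 8.0, raises N. For JF503-Hoechst, roughly doubling the effective signal cuts σ by about a third. Thiol-induced dark states would shorten events, yet durations stay similar, so use the complete recipe. Evidence is limited to fixed E. coli; verify brightness and duration in your own cells.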